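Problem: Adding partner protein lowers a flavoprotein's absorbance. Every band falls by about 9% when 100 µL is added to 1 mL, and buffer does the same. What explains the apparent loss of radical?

This is simply dilution. Adding 100 µL to 1 mL leaves everything at 1/1.1 of its original concentration, a fall of 9.1%. Every band drops equally and buffer does the same, so there is no sign that the partner removes any radical.

Multiply the readings taken after the addition by 1.10, or by total volume divided by starting volume for a series of additions. To look for a real effect, subtract the buffer control from the partner spectrum at the same volume, and a flat difference means there is no detectable change. Next time, adding 10 µL of a tenfold stronger stock will keep dilution to about 1%.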